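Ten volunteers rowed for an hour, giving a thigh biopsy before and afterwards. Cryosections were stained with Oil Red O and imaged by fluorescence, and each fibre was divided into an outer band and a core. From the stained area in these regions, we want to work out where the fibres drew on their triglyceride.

Measured content is 100 × stained area / region area. Stained area equals true droplet area, minus missed droplets, plus anything else stained. Oil Red O's background may hide droplets, while membrane lipids may add signal at the edge. Widespread depletion can therefore look peripheral, and averaging volunteers preserves this shared bias. Before assigning a location, stain spare sections with BODIPY 493/503, which reveals roughly twice as many droplets, and test the region-by-time interaction. Evidence for BODIPY's advantage is limited, so use electron microscopy if you need an independent check.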